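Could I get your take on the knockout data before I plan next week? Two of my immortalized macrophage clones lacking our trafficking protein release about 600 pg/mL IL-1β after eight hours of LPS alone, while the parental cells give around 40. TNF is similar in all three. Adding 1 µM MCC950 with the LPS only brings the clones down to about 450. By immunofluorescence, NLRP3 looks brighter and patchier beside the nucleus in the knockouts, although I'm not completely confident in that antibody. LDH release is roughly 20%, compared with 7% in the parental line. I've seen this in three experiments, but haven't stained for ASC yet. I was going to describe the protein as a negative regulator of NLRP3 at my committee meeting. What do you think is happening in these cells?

I wouldn't call the protein a negative regulator of NLRP3 yet, but weak MCC950 inhibition doesn't exclude it. Similar TNF argues against generally stronger priming.

If the patches are real, disturbed trafficking may be clustering NLRP3. Forced clustering can make engineered mouse NLRP3 active without a trigger and resistant to MCC950, probably by loosening the closed conformation the drug binds. Whether endogenous NLRP3 does this is uncertain, and the staining could just reflect altered Golgi or endosomes, or antibody background.

Given the LDH, also consider LPS-induced death, either with caspase-8 processing IL-1β or with lysis spilling precursor that your ELISA detects. Next is another inflammasome, such as pyrin. Disturbed trafficking could also let LPS reach caspase-11, although the resulting IL-1β maturation should be MCC950 sensitive.

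Next week, blot supernatants and lysates for IL-1β, caspase-1, caspase-8 and gasdermin D, and stain for ASC. Precursor alone suggests leakage, p17 with specks suggests an inflammasome, and p17 with cleaved caspase-8 but no specks favors caspase-8. Compare 1 and 10 µM MCC950, about 20 µM VX-765, 0.5 to 2.5 µM oridonin and 1.5 to 6 µM CY-09, added 30 minutes before LPS. Read LDH and TNF too, with nigericin-treated parental cells confirming the drugs work. The last two inhibit NLRP3 differently, so suppression with TNF intact would favor NLRP3.

Start a rescue to exclude clonal effects, and delete NLRP3 in the clones, which settles dependence and validates your antibody. For the committee, say that loss of the protein causes LPS-induced IL-1β release and cell death, with the IL-1β largely insensitive to MCC950 and NLRP3 dependence still open.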